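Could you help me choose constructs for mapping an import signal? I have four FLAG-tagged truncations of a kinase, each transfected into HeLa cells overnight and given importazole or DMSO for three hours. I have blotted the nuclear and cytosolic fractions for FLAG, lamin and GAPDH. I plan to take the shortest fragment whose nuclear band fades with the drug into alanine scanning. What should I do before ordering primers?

Choosing by nuclear fading is customary, but importazole can lower overall levels of transfected proteins within three hours, so you could scan the wrong fragment. Repeat with a non-nuclear FLAG protein under the same promoter. Normalize nuclear bands to lamin and cytosolic bands to GAPDH. Pick a fragment that, across three experiments, loses proportionally more nuclear than cytosolic signal while the control's nuclear background holds. Its cytosolic band need not rise. Labs differ on the general decline, and your fragments may not follow the control, so compare treated and untreated whole lysates for each.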